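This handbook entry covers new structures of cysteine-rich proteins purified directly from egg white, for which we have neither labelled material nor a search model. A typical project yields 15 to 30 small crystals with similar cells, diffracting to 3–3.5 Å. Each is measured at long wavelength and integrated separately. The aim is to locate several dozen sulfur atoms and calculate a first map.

The usual routine of merging conventionally and dropping unpromising crystals can fail because scaling errors obscure sulfur's roughly 1% differences.

1. Merge all consistently indexed, unmerged data in phenix.scale_and_merge, with Friedel mates apart, because local scaling and anomalous weighting help preserve those differences.
2. Retain isomorphous crystals showing no anomalous correlation alone, because their signal emerges in combination.
3. Check d″/σ against a conventional merge, because this procedure has had little testing.
4. Only then consider collecting more. Aim for several hundred observations per Friedel mate, because several dozen may not suffice.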